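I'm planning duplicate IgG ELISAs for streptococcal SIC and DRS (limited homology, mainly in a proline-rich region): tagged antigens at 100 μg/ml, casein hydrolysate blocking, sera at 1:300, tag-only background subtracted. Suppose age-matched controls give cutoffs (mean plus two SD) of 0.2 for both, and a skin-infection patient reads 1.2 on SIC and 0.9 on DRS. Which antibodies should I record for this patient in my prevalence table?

If recording both antibodies turned out to be wrong, the likeliest culprit would be one antibody population binding the proline-rich region of both proteins. Tag subtraction, duplicates and control cutoffs would all look fine, because none tests whether the same IgG binds both antigens. Your generous coating concentration could also help weak cross-reactive antibodies hold on.

Consider how large that effect would need to be, though. To make DRS falsely positive, anti-SIC would have to supply at least 0.7 of the 0.9 reading, which is more than half the signal it gives on its own antigen. Absorbances on different antigens are only roughly comparable, but this would require a response dominated by the shared region, with good binding despite the sequence differences. A polyclonal response to proteins with limited homology is more likely to include substantial binding to their distinct regions. There is also an ordinary explanation for two responses: SIC and DRS occur in different emm types, repeated streptococcal infections are common, and IgG outlasts the infection.

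The other blind spot is antibody to expression-host proteins that copurify with the antigens but not with the tag alone. However, your controls should carry such antibodies too, and their cutoffs are only 0.2. With reasonably pure preparations, contaminants are unlikely to explain readings 4.5 and 6 times that level.

I would record this patient as seropositive for both anti-SIC and anti-DRS IgG. That doesn't identify the strain causing the current infection or date the exposures. If you later want to claim two independent antibody populations, preincubate a few double-positive sera with each soluble antigen. I would expect each to block mainly its own ELISA, and your table entry needn't wait for that.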